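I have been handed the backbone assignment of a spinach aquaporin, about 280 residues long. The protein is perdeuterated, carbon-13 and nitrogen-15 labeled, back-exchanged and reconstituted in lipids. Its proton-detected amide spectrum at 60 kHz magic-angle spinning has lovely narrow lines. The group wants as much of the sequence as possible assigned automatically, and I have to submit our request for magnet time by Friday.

I will request the six standard carbon-matching 3D spectra plus one complete extra pair. Even narrow amide peaks overlap at this size, so the six alone may assign only a quarter of the sequence. If short trials show enough signal, I will add 4D (H)COCANH and (H)(CO)CACONH, which tie CO and CA together. Otherwise, I will try 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which link neighboring nitrogens. Either pair may roughly double coverage, with little gained from further spectra. The evidence is thin, so I will rerun with subsets of my peak lists and continue manually once coverage levels off.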